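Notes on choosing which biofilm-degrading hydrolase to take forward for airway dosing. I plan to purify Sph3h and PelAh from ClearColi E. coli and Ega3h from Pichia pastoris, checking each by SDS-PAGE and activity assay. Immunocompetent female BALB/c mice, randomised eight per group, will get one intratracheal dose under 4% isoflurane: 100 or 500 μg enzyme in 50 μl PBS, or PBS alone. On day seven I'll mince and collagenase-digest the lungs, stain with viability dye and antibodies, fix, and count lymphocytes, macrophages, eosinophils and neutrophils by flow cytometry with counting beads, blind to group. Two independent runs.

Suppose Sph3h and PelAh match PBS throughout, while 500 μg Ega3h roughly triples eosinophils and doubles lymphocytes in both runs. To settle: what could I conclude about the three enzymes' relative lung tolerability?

The comparison changes the production host along with the enzyme. ClearColi yields unglycosylated proteins with little endotoxin activity, whereas Pichia can attach mannose-rich glycans and contribute mannan or β-glucan. These fungal carbohydrates engage lung lectin receptors and can promote eosinophil and lymphocyte recruitment. Just 0.1–1% carryover in 500 μg would deliver 0.5–5 μg, a plausibly active amount. Routine SDS-PAGE and activity assays would miss it, PBS does not control for it, and a second run would reproduce it. A host effect could therefore explain the whole difference, although an intrinsic Ega3h effect remains possible.

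Sampling only on day seven also limits the negative results, because an early neutrophil response could have resolved by then.

The supported conclusion is that this Pichia-made Ega3h preparation causes day-seven inflammation at 500 μg, while the two bacterial preparations show none detectable. That favours those preparations for further work, but does not establish that Ega3h itself is less tolerable. Ranking the enzymes requires active Ega3h from ClearColi, if obtainable, or all three from one host. A mock Pichia purification would test carryover, deglycosylated Ega3h would test attached glycans, and a 24–48 hour sample would capture acute inflammation.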